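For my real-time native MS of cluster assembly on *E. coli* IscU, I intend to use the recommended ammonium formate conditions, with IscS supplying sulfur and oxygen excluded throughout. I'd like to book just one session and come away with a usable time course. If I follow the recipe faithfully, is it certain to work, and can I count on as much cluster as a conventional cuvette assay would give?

I should try the complete recipe in 200 mM ammonium formate, pH 8.0, first, since the usual acetate inhibits assembly. It is a working recipe, but no guarantee: optical cluster signal is lower than with a typical Tris/NaCl recipe, and the cluster decays.

Before booking, I'll compare formate, acetate and Tris/NaCl anaerobically at 456 nm for about 25 minutes, matching pH and concentrations. A clear lead over acetate means I infuse in formate. Acetate matching Tris means I keep acetate. If both lag equally, I'll react in Tris/NaCl and exchange timed samples into acetate.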